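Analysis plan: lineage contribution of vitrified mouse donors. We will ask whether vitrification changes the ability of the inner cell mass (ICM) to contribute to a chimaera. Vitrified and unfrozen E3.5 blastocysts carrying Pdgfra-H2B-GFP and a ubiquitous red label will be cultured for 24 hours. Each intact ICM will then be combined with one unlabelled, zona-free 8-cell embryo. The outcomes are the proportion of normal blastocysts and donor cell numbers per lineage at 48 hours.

Contact geometry will be fixed in both groups, because it can overwhelm any effect of vitrification. These ICMs cannot make trophectoderm and depend on the host to enclose them. Primitive endoderm that starts facing outward remains on the surface, so chance pairing would produce defects that could be blamed on cryopreservation.

Every ICM with a sorted endoderm layer will be attached with that layer touching the blastomeres and its epiblast facing away. The operator will identify the layer by GFP, since the red label marks both faces. Pairs will be joined in M2 containing 300 µg/ml phytohaemagglutinin, rinsed, and inspected again in individual KSOM drops under oil. Any that have shifted will be recorded by group.

A blastocyst will count as normal only if continuous CDX2-positive trophectoderm surrounds all donor cells. Surface GFP will count as failure, even when a cavity is present. Lineage counts will be compared among enclosed embryos, with failures reported alongside. Because this approach is unverified for vitrified donors, a stained pilot batch will confirm enclosure first.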